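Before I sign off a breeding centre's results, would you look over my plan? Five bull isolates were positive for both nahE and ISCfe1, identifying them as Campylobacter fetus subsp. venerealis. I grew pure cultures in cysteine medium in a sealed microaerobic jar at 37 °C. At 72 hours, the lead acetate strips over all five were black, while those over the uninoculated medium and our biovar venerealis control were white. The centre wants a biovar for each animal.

The natural first move is to assign the biovars straight from the 72-hour strips, and here that is correct. All five isolates are biovar intermedius.

That reading causes trouble when a test isolate's strip is still white. About a fifth of intermedius isolates release H₂S too slowly to register by then, so a white strip needs another look on day five, followed by L-cysteine transporter PCR if it has not changed. Every one of your isolates has already blackened its strip, and blackening at either time counts. Two more days could not alter the assignments, and there is no negative for that PCR to resolve.

You have also covered the other likely explanations for a black strip. Requiring both PCR targets guards against subspecies *fetus* and *C. hyointestinalis*, while pure cultures and a clean blank argue against contamination.

Sign the results off today as *C. fetus* subsp. *venerealis* biovar intermedius, stating that H₂S was detected by lead acetate strip over cysteine medium at 72 hours.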